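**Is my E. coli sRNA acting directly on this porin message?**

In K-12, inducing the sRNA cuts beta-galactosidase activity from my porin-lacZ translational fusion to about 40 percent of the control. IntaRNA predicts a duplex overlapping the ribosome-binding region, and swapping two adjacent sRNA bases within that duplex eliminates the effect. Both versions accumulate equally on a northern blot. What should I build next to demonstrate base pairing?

Most people would swap the two opposing bases in the predicted duplex and look for rescue. That can give a false negative, because your sRNA swap may also have destroyed a necessary duplex elsewhere on the same message.

So begin by listing every match to the 10–15 nucleotides surrounding the swap. Cover the complete leader and the start of the coding sequence, repeat IntaRNA with the first hit masked, and check manually. Short or wobble-containing matches count.

Suppose you find sites A and B. Draw each pairing, then build compensated A, B and AB fusions, with four substitutions in AB. Avoid disturbing the Shine-Dalgarno core, start codon or leader structure. Assay them and the parent with vector, original sRNA and swapped sRNA. Within each fusion, divide Miller units with vector by Miller units with sRNA.

- If only AB switches specificity, both sites contribute.
- If A and B each respond to both sRNAs, the sites are probably redundant.
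- If A alone switches cleanly, pairing is established.

Verify an AB switch by gel shifts with both sRNAs. Evidence that joint repair can be necessary is thin and its frequency is unknown, so let your panel decide.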